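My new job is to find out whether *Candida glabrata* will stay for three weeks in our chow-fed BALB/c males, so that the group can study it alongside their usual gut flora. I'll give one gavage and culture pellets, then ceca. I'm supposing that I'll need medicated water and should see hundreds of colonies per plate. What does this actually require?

Antibiotics would disturb the flora we care about, so I'll skip them. Untreated C57BL/6J females can hold about 10³ CFU/g in the cecum at three weeks, which means five colonies on an undiluted plate could be success. But findings vary by lab, and my mice differ in sex and strain. They could really clear it within days to two weeks.

I'll start with a few cages on plain water, gavage 10⁸ viable cells, and plate undiluted homogenates through day 21. I'll expand only if most mice plateau and stay positive, with saline controls negative.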